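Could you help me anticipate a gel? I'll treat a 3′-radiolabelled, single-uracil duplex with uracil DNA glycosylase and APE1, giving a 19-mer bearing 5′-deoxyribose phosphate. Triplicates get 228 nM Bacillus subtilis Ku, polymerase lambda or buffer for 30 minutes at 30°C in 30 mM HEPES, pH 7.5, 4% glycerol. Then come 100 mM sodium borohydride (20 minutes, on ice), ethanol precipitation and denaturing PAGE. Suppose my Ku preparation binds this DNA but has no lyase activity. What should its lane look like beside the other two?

Once APE1 cuts, the labelled 19-mer carries a sugar phosphate at its 5′ end that can open into an aldehyde and leave by β-elimination. The label is at the opposite end, so the strand remains visible whether or not that group survives.

During the incubation, a Ku that only binds may sit on the duplex without removing anything. The sugar could still detach spontaneously and imitate lyase activity. To obscure the comparison, however, much of it would have to go within 30 minutes. Its lifetime near neutral pH at this temperature is on the scale of hours or longer, and HEPES lacks the primary amine that would encourage elimination. A rough expectation is a few percent loss, plus whatever occurred during substrate preparation, and the buffer sample shares both. Polymerase lambda, meanwhile, actively removes the group through a Schiff-base intermediate.

The harsher moments would come later, particularly on heating in loading buffer. By then, fresh borohydride has reduced the aldehyde to an alcohol that cannot undergo this elimination. The borohydride solution is alkaline, but at 100 mM on ice, reduction should comfortably outrun cleavage. The strand thus enters precipitation with its state fixed. On denaturation, noncovalently bound Ku lets go, so no mobility shift should remain.

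The Ku lane should look like the buffer lane, with a dominant band of 19-mer bearing reduced deoxyribose phosphate and, at most, a similar faint band just below it. The polymerase lambda lane should show much or most of its signal in that faster band, the 5′-phosphorylated 19-mer. Comparing product as a fraction of both bands will correct for uneven precipitation recovery, and Ku should show no meaningful increase over buffer.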